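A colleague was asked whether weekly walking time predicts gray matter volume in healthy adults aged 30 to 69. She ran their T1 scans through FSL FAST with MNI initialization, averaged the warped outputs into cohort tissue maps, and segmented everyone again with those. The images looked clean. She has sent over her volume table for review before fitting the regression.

The cohort maps descend from MNI-seeded segmentations. Even initialization can make FAST undercount gray matter, and averaging passes some of that error into these volumes. Before fitting anything, she should segment without priors, warp the partial volume maps to templates built for each decade, and average by tissue. She should then resegment with each person's age-matched priors (`-A`, transform via `-a`), adding `-P` to retain them through final classification. Refitting will show whether the walking association is sensitive to the priors, but establishing segmentation accuracy takes manual labels.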